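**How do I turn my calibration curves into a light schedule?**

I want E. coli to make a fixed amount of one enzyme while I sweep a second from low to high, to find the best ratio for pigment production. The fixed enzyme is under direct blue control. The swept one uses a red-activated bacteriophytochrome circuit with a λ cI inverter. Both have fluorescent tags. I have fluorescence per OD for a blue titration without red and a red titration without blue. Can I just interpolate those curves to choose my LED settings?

**Best answer**

Not yet, because your whole blue curve was collected with cI at its highest. An inverter holds its output off by making repressor, and cI can also depress a circuit that has no designed connection to it. As you add red, cI falls and your supposedly fixed enzyme may climb. You would credit the pigment change to one enzyme when both had moved. A standard burden correction would add blue at high red, which could make the drift worse.

Here is what I would do.

1. Put the expected level of cI, and any other intermediate regulator, beside every planned setting. Flag low-red settings as likely to give less of the blue-controlled enzyme.

2. Verify that only one circuit uses cI. With two such inverters you get an AND gate, because either can supply enough repressor to silence both outputs.

3. Measure both tags on a full two-color grid, zeros included. Sample around 1–2 µW/cm² of red, where the response may already be half-maximal, and check whether bright blue activates it too. For pulses, use peak intensity multiplied by the on fraction.

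4. At each useful blue setting, take the fixed enzyme's background-corrected fluorescence per OD with full red and divide by its value without red. More than one suggests suppression tied to the repressor. Less than one suggests burden, which may win with expensive enzymes. About one can mean they cancel, so inspect intermediate red levels too.

5. Run the grid with the inverter removed. If red no longer moves the fixed enzyme, the inverter is implicated. Expect reversed switching and possibly about a seventh of the maximal output, so this is not an equal-load comparison.

6. If the cause matters, delete the inverter's output gene, which should leave suppression but remove that burden. You could also try cI that cannot bind DNA. Neither check has been demonstrated.

Then pick settings from the grid that hold your first enzyme constant, or use the inverter-free version if it tests as independent and is strong enough. Evidence here is sparse, and there is no general correction factor to borrow.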